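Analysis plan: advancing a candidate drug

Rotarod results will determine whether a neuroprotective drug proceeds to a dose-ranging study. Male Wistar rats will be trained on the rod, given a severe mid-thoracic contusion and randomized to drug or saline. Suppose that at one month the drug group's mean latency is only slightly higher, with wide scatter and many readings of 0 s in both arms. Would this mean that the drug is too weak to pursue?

Forepaw grasp, our predefined attempt criterion, will be scored blind and separately from latency before that judgment is made. Some rats with this injury never grasp, and may be unwilling or unable. Refusal could mask a benefit, while excluding incapable rats would overstate recovery. We will estimate the effect with and without non-attempt zeros. Only if non-graspers perform well on one permitted retry, or match rats that stay on in locomotor score, weight, pain and grip, will we try treating persistent non-attempts as missing. Otherwise, advancement will be decided with zeros included.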